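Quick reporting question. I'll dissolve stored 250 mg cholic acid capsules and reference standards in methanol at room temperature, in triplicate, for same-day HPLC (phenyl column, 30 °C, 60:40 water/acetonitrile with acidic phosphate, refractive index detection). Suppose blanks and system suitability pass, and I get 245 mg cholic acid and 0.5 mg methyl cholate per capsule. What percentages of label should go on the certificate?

Methyl cholate is the ester you'd get from cholic acid and methanol, so my first thought is whether the diluent could be making it. Esterification at a useful rate needs a strong acid catalyst, heat or long standing, though, and you have a weak acid in plain methanol at room temperature for a few hours. The acidic phosphate only meets the sample after injection, for minutes at 30 °C, when the methanol is being swept away in a mostly aqueous mobile phase. Your cholic acid standard also sits in the same solvent, so appreciable conversion would show as an ester peak growing there. The saturated steroid skeleton is stable under these conditions too. I'd take both amounts as belonging to the capsules.

That leaves the arithmetic against the 250 mg claim. For the assay, 245/250 × 100 is 98.0%, and for the ester, 0.5/250 × 100 is 0.2%. Put cholic acid at 98.0% of label and methyl cholate at 0.2% of label on the certificate.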